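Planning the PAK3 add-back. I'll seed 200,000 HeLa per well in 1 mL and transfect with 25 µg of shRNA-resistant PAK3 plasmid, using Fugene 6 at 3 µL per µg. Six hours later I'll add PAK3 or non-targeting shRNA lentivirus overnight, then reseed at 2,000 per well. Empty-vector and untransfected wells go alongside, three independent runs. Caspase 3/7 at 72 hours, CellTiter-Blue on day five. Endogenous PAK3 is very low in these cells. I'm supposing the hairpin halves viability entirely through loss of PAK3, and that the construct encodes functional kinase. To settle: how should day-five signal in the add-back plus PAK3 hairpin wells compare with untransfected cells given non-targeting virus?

Let's start with what goes into the well. For 200,000 HeLa in 1 mL, we would normally use roughly 0.5 to 1 µg of DNA and 1.5 to 3 µL of Fugene 6. Here we have 25 µg and 75 µL, about 25 to 50 times as much, making the reagent 7.5% of the culture volume. Fugene 6 is gentle at normal doses, but we should expect this load of complexes and ethanol-based reagent to injure or kill many cells, with virus following only six hours later. Reseeding at 2,000 can equalise numbers, but it won't equalise health.

Now we can set benefit against cost. Perfect rescue takes us from 50% to 100% of control, a twofold gain. Transfection only has to halve the final signal to cancel that, and losing one doubling or half the reseeded cells would do it. At this dose, that much damage or more is likely.

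Could excess PAK3 itself slow growth? It could, since endogenous levels are very low, but we have no particular evidence that it does, and the delivery burden is the stronger concern. We also won't rescue every cell. If roughly 60% express enough PAK3 for long enough as the plasmid dilutes, we reach only about 80% of control before any toxicity.

So we should expect the add-back plus hairpin wells to read well below untransfected cells given non-targeting virus, quite possibly at or below the 50% from the hairpin alone, even though the construct works. Empty-vector wells should also be depressed, and this would not show that the hairpin is off-target. We should check whether 25 µg was meant to be 0.25 or 2.5 µg, then titrate around 0.5 to 1 µg at the same reagent ratio. We can then judge rescue by comparing the hairpin to non-targeting ratio in PAK3-transfected cells with that ratio in empty-vector cells.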